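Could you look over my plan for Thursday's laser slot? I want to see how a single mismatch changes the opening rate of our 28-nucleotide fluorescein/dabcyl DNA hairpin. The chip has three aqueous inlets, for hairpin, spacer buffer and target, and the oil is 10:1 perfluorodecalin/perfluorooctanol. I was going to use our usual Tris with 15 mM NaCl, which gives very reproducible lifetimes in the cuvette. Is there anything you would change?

Yes, make up all three syringes with 150 mM NaCl, including the spacer, which would otherwise dilute the salt. With your oil, a low-salt buffer can skew the hairpin's decay however well it behaves in a cuvette, and you could mistake that for opening. Spend the start of Thursday measuring the hairpin and both preformed duplexes on the chip and in cuvettes, using the new buffer. Go on to rates once their lifetimes and amplitudes agree. Your hairpin may need more than 150 mM, so step both formats upward if necessary.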